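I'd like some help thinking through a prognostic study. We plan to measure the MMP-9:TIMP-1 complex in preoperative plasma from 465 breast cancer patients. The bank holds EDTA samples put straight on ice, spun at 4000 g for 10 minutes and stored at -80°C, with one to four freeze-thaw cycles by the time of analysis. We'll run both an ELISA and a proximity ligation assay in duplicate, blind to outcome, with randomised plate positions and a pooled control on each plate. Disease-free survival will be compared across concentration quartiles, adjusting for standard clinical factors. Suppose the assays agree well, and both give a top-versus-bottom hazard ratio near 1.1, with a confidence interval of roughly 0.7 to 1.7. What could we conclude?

You could conclude that preoperative plasma MMP-9:TIMP-1 shows no evidence of independent prognostic value in this cohort. The interval argues against a strong association, such as a doubled hazard, but leaves room for a modest one.

Uneven freeze-thaw histories could blur the ranking in both assays alike. To hide a strong effect, though, they would have to move many patients across quartiles. This is a tightly bound complex, and a few thaws should change it little compared with the differences between patients, so that is unlikely.

Agreement between two blinded methods also makes assay failure a poor explanation. Report it as a negative result, with the confidence interval.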